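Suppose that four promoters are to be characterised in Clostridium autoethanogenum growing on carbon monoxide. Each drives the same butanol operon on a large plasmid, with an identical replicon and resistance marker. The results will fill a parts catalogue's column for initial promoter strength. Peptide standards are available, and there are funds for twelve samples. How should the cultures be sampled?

Copy number is the customary concern, but the shared replicon puts the constructs on a comparable footing. A subtler issue is ranking by one observation when the order may change with time. Strains that express a pathway equally at first can differ once growth ends, and plasmid expression can sink despite selection, through causes still unidentified. For picking a producer, that favours an early stationary harvest.

These plasmids may well fade too. Yet the catalogue asks how strongly each promoter starts, and no subsequent decline can change that answer.

Ordinary exponential sampling is therefore correct. Harvest three cultures per promoter at the same point in exponential growth, chill and pellet them, and report nanograms of pathway enzyme per microgram of soluble protein.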